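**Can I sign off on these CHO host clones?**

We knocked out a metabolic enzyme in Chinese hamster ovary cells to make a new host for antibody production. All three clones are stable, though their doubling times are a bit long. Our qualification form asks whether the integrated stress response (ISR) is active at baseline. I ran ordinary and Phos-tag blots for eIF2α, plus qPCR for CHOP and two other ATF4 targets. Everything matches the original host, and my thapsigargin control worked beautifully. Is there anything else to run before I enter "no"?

**Best answer**

For now, enter "markers unchanged, low-level activation not excluded." Cells that have lived with a mild stress for weeks may damp both eIF2α phosphorylation and the downstream transcripts while still translating extra ATF4. Your assays could therefore all be negative for a shared reason. Thapsigargin gives a huge response, which tells you nothing about whether you could see a small one.

I would read out ATF4 translation as follows.

1. Transduce the original host and every clone with a red fluorescent protein preceded by ATF4's two upstream open reading frames. Include GFP under its own copy of the same promoter to account for promoter activity and overall translation. Stay below 50% transduction and sort all lines alike.
2. Give each line vehicle or the ISR inhibitor ISRIB, starting from 500 nM for 24 hours. Check that the reporter responds to thapsigargin, starting from 250 nM overnight. Titrate both for CHO.
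3. Collect at least 5,000 singlets per sample on a flow cytometer, on four different days. Days are your replicates, so add more if they scatter widely.
4. Compute red/GFP for each cell. Then take R = sample median / same-day median of the vehicle-treated original host.
5. Put the enzyme back with a blue fluorescent tag, run the tag alone alongside it, and compare R in blue-positive cells.

Enter "yes" if R is consistently above 1 across clones and both ISRIB and the restored enzyme pull it toward the host value.

Look at each color too, because dimmer GFP alone inflates R. ISRIB may also lower the host's signal, so test the genotype-by-treatment interaction. If you can get ribosome profiling, look for more footprints on endogenous ATF4 without a matching rise in mRNA.

This approach has a narrow evidence base and no established pass mark. Expect small shifts, and judge them against your own daily variation and reversal controls.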